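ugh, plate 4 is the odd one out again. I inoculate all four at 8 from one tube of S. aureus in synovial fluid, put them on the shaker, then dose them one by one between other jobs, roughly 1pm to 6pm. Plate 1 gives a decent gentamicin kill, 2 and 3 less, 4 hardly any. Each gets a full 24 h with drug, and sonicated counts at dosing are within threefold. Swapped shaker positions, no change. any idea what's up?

It's almost certainly culture age at dosing. Plate 1 gets gentamicin at five hours and plate 4 at ten, and your kill falls in that order. In those extra hours, S. aureus in synovial fluid can go from microscopic aggregates to visible clumps, and its metabolism slows. Gentamicin uptake depends on an energised membrane, so the cells can become much more tolerant with little change in count. Clumping times vary between labs, so check a spare well by eye and microscope at each dosing.

Next run, inoculate all four at 8 and dose them together at 1, with the drug dilutions made beforehand so it only takes a few minutes. If you want proof, reverse the order once instead, and plate 1 should become the bad one. On days when you can't dose together, stagger the inoculations so each plate gets five hours, using starters of matching age.

If plate 4 still lags with matched timing, look at the inoculation order. Clumps form and settle in that shared tube, so the last plate may get the biggest ones. Making the suspension in saline and adding it to the fluid in each plate avoids that.

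Keep the old results if you noted the dosing times, as they're a useful first time course of tolerance developing. Visible clumps occur in infected joints too, so include a deliberately late plate before generalising about gentamicin.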